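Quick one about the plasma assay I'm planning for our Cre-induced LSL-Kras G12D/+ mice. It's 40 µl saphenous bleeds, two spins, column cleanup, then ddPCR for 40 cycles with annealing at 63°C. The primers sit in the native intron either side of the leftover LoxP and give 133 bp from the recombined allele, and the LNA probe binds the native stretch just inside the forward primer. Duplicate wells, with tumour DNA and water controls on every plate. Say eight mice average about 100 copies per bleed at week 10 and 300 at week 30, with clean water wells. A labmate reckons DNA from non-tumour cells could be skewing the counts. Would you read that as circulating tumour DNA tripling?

The labmate's concern depends on which templates can light up a droplet, and these mice carry three. The unrecombined LSL allele has several kilobases of stop cassette between the primers, whereas plasma DNA is mostly around 170 bp, so it contributes essentially nothing. The recombined allele gives the intended 133 bp product. The wild-type allele, present in every cell, also has both primer sites and the probe site, because all three are native sequence. It gives a product of roughly 100 bp, lacking only the LoxP insert. Droplets report probe fluorescence, so both products count, and neither LNA nor annealing at 63°C can discriminate against a perfect match.

The amounts show how much this matters. A 40 µl bleed yields about 20 µl of plasma. At a rough background of 10 to 50 ng/ml, that holds 0.2 to 1 ng of DNA, or about 30 to 170 wild-type copies at one per 6 pg diploid genome. Normal background could therefore supply the whole week 10 count, while small tumours might contribute a few copies or none. A few hundred molecules among roughly 20,000 droplets cause no crowding or competition, so the problem is that wild-type molecules are counted as positives.

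The controls cannot reveal this, since tumour DNA is positive and water is negative whether or not the assay is specific.

The result should not be read as tumour DNA tripling. It shows a roughly threefold rise in wild-type plus recombined Kras copies, which is essentially total cell-free DNA and could reflect inflammation, tissue injury or blood cell lysis as well as tumour shedding. The fix is a probe spanning the junction between LoxP and the native intron, with a separate reference assay for total DNA. Before using the bleeds, it should be shown to be negative on wild-type and uninduced LSL-Kras DNA and to detect tumour DNA diluted into that background. The present design will score both of those negative controls as positive.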